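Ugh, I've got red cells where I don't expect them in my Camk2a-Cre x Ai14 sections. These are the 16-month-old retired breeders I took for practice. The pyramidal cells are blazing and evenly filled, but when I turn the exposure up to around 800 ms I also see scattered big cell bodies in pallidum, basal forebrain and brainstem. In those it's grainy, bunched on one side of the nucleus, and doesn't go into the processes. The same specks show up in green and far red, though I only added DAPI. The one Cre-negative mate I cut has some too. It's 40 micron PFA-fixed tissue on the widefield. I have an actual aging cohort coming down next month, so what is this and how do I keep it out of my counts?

That's lipofuscin, the autofluorescent pigment that accumulates in the lysosomes of aging neurons, especially large ones. Granules on one side of the nucleus, visible in every channel and present without Cre, are characteristic. Real Ai14 tdTomato fills the soma, nucleus and processes, as in your pyramidal cells.

Exposure alone may solve it, because Ai14 is so bright. Set it on true positive cells, just below saturation, which often means tens of milliseconds. Then image an age-matched Cre-negative section identically, put your threshold above its brightest granules in each region, and hold those settings throughout. Count only smoothly filled cells with signal over the nucleus, and collect an unstained green channel to flag pigment. Real positives will contain lipofuscin too, so keep any cell with diffuse red fill even if it has green specks.

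If you need long exposures or dim immunostains, quench with TrueBlack. After staining, apply it at 1x in 70% ethanol for about 30 seconds, rinse well in PBS and use an aqueous mountant. Your 40 micron sections may need a little longer. Keep detergent out of all later steps, because it strips the quencher. Sudan Black B, at 0.1% in 70% ethanol for 10 to 20 minutes, is cheaper but adds background in red and far red. Either can dim real signal, and TrueBlack Plus works in PBS if the ethanol proves troublesome. If tdTomato suffers, recover it with an anti-RFP stain before quenching. Borohydride won't help, since it targets fixative fluorescence.

Use your spare practice sections now to compare treated and untreated tissue from both genotypes, and pick the mildest treatment that clears the Cre-negative brainstem. Then treat every age group the same way, with an old Cre-negative in each batch, because lipofuscin rises with age and could otherwise pass for an age effect.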